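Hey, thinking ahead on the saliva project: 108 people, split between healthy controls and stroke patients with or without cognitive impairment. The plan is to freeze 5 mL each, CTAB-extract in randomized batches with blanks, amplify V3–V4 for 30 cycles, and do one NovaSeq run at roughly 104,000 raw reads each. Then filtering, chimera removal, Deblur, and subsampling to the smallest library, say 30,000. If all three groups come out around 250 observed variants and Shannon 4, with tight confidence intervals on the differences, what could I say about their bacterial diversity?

You could say that salivary bacterial alpha diversity is similar in all three groups, with no appreciable difference in richness or Shannon diversity associated with stroke or with cognitive impairment after stroke. The tight confidence intervals make that more informative than a nonsignificant test, because they put a limit on how large any difference could plausibly be.

I did consider whether subsampling to 30,000 reads could hide a difference by missing rare bacteria, but the numbers are reassuring. With about 250 variants, you have an average of 120 reads per variant. Abundances are very uneven, of course, but a variant at 0.1% should still contribute about 30 reads, and one at 0.01% about three. Losses from sampling and Deblur's filtering will mostly involve variants around that lower level or below. Those carry very little weight in Shannon diversity, which usually levels off within a few thousand reads. Deeper sequencing might add some to the observed count, but every sample is being compared at the same depth, and that depth is ample for saliva. Randomized extraction batches and a single run also mean that the groups share the same technical biases.

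For the write-up, give each pairwise difference with its interval, and say something like, “At 30,000 reads per sample, observed richness (about 250 variants) and Shannon diversity (about 4) were similar in controls and in stroke patients with and without cognitive impairment.” Include the logarithm base for Shannon, since software packages differ. As you're still planning, you could also set an equivalence margin now and test against it formally.

These measures describe how many variants each person carries and how evenly they are represented. Whether the groups carry the same bacteria in the same proportions is a separate question for your beta diversity and differential abundance analyses.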